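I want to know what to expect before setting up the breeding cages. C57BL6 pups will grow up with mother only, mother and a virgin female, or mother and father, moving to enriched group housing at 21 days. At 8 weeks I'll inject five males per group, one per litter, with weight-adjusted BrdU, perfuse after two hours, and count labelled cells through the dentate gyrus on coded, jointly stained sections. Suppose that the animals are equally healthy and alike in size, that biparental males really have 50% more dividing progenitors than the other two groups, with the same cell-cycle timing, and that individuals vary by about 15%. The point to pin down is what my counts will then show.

Following the BrdU from the syringe, I see it enter the blood, mostly get cleared within an hour or so, and partly reach the brain, where cells in S phase incorporate it. Could delivery differ between groups? It would have to push about a third of S-phase cells below detection in both comparison groups to mimic this effect. With healthy, similarly sized animals, weight-adjusted doses and cells scored simply as positive or negative, that is implausible. A misplaced injection would affect one mouse.

Next I ask which cells get left out. Progenitors outside S phase go unlabelled, but identical cycle timing makes that the same fraction in every group. Two hours allows almost no division, death or migration of labelled cells, and joint staining spreads detection losses evenly. Enrichment is shared, and any influence it has is already included in the assumed difference.

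I therefore expect about 1.5 times as many labelled cells in biparental males, with the other two groups alike. With 15% variation and five independent litters per group, the ratio has a standard error of roughly 10%, so I would usually observe about 1.25 to 1.8 and very probably detect the difference.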